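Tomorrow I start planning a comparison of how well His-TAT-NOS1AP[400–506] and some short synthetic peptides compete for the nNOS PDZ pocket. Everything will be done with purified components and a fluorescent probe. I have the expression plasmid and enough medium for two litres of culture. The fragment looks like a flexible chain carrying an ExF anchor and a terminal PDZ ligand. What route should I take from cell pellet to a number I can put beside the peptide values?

The routine for a TAT fusion would be to dissolve the pellet in urea, purify on nickel and confirm binding by pulldown, but that could pass a badly impaired competitor. Prepared under denaturing conditions, this fragment competes for the pocket about thirtyfold more weakly than native material, while its no-wash pulldown binding falls only about threefold. My ranking would reflect my prep. The fragment probably needs local structure to place both motifs at once, though clipping, modification or oligomers could also explain the loss.

First, I will purify natively with lysozyme lysis. Since the advantage belongs to the whole protocol, I will copy a working one without improvising. I will then clarify the product in assay buffer and measure its soluble concentration.

Second, I will titrate my His-nNOS[1–155] batch against the fluorescein-labelled PDZ probe to get the probe's dissociation constant, Kp.

Third, I will titrate the fragment into 1 µM probe and 4 µM nNOS and read polarization, with free-probe and no-competitor controls.

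Fourth, I will fit the competition constant, Kc, allowing for depletion. If b is the bound fraction of probe, free nNOS is R = Kp × b/(1 − b). The concentration of fragment-filled pockets, X, is total nNOS minus R minus bound probe, and Kc = R × (total fragment − X)/X. I expect around 1 µM. A value above the overall dissociation constant would not itself mean damage.

If I am ever forced to use urea, I will confirm intact mass and compare that product with a small native batch in the same assay. To test the denaturation step itself, I would denature half of a native batch, mock-treat the rest, and compare them at equal soluble concentrations in one buffer.

For this comparison, I will accept the batch on pocket competition and put the native Kc beside the peptide values.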